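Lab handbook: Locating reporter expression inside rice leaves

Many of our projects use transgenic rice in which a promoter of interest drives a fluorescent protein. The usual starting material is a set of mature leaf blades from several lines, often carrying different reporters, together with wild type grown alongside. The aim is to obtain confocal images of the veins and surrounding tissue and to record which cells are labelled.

1. Identify the protein first, because a single brief fixation for every line can leave some dark after ClearSee.
2. Image mNeonGreen live, since neither scraping nor overnight fixation protects it adequately.
3. For mClover3, razor-scrape the wet adaxial surface two or three times. This probably helps fixative enter.
4. Vacuum-fix 5 mm segments in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling five times initially and then every 15 minutes to aid infiltration.
5. Allow mClover3 three hours before washing and clearing, as less risks signal loss. For mTurquoise2, mKOκ and tdTomato, 1.5 hours suffices.
6. Compare with live tissue, because these timings rest on qualitative evidence.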